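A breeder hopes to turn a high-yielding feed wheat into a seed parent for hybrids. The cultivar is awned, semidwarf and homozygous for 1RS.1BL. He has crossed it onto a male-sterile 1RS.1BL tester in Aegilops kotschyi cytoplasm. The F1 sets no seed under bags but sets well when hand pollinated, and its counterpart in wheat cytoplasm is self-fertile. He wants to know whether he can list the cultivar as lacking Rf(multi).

The interpretation follows from what the F1 inherits. Rf(multi) lies on 1BS, so its possible dose is limited by this sum:

Copies of 1BS in the F1 = copies from the egg + copies from the pollen.

The tester's egg supplies none. A pollen parent with intact 1B supplies one, giving 0 + 1 = 1. Sterility is then ambiguous, because a functional allele can fail to show in the F1 yet give the usual 2 or so seeds per spikelet after a backcross. Such a parent should be judged only after crossing the F1 to the maintainer and scoring 1B + 1RS.1BL progeny.

This cultivar, however, is itself homozygous for 1RS.1BL. Rye chromatin has replaced both of its 1BS arms, and the sum is 0 + 0 = 0. The locus is physically absent, leaving no allele for a backcross to reveal. Sterility is the predicted result and should persist, while seed set after hand pollination confirms that the female organs work.

He can take the F1 at face value, list the cultivar as lacking Rf(multi), and begin conversion as usual.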